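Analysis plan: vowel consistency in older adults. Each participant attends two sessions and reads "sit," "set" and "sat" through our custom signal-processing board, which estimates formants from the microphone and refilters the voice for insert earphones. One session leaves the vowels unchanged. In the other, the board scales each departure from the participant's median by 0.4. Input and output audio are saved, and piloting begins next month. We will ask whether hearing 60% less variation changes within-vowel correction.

The predictor will be the reduction measured in the earphone audio. Our board relies on imperfect formant estimates and filters, and its errors may rival the small natural departures being scaled. Comparable processing can leave about half the deviation even at a setting of zero. That figure rests on limited evidence, so we will establish our own.

An independent offline tracker will measure both channels over 5–30% and 40–60% of each vowel. Formants will be expressed as c = 1200 × log2(F / baseline median), with offline medians for each participant, vowel and window. Trial distance is D = sqrt(c1² + c2²), and each participant's ratio is R = mean heard D / mean produced D.

The 0.4 setting is provisional. We will pilot zero first and raise it only if R is clearly below 0.4. Unchanged feedback should give R near 1, and we will inspect tracks for errors and offsets.

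We will report every R and exclude attenuation sessions with R of 1 or more. If a 60% reduction proves unreachable, conclusions will refer to the reduction achieved.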